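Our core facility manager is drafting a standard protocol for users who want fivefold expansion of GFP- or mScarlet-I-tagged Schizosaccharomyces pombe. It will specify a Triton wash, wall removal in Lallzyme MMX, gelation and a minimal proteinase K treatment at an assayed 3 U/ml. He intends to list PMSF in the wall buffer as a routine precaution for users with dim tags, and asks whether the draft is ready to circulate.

That precaution would spoil users' samples. At 3 U/ml proteinase K, including PMSF with Lallzyme yields a patchwork of distorted, partly expanded and unexpanded cells. To help dim tags, he should delete the early Triton wash, retaining 0.2% Triton for proteinase K digestion, and then add 0.05% fresh glutathione at gelation for a slight, inconsistent further gain. Users should check retention with their own fusions. Circulate the revised draft once it says, "Use Lallzyme without protease inhibitors, and retitrate proteinase K whenever the wall treatment or enzyme lot changes."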